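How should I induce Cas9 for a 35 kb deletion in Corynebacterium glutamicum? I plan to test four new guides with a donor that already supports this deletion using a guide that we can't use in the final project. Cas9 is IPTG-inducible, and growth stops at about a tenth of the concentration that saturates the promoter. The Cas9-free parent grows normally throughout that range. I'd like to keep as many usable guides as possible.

Most people would first worry about repair across such a distance, but your donor already manages that.

I'd look instead at the prospect of sorting candidates of unknown strength at a single gentle setting. Thresholds vary, so a difference of degree can come out as all or nothing. In mouse brain labelling, a dilution of activating vector that works in the hippocampus can leave infected cerebellar neurons dark, probably because they need more copies to switch on.

If you pick the highest IPTG level that permits growth, your weaker guides could be those dark cells, and you'd throw them out for what is probably a lack of Cas9.

Cells needn't grow during induction, provided that they survive it. Myxococcus tolerates several times its growth-arresting dose for one generation, and some otherwise silent guides may then yield deletions. The evidence is slim, so treat this as something to test in your species.

Grow without IPTG, wash, and pulse for one doubling at perhaps three, five and eight times the arresting concentration. Include uninduced and mildly induced controls, and plate everything without IPTG. Record survival and PCR-confirmed deletions, screening about 300 colonies to catch a 1% event. Choose the pulse with the best frequency that leaves enough colonies, and judge your guides there.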